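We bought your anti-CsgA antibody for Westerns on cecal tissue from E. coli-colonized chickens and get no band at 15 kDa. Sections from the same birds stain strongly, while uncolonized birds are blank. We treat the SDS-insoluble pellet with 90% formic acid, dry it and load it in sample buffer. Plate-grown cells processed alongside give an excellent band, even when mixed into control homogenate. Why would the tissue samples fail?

Most likely one formic acid treatment isn't enough. Curli formed in gut tissue can resist it and stay in the well. Plate-grown curli usually dissociates in one round, so your spike doesn't rule this out.

Transfer a gel with the stacking portion attached and look for signal in the wells or a high smear, alongside uncolonized tissue. Compare one and three rounds on equal aliquots. For each round, disperse the pellet from 50 mg of tissue in 500 µL of fresh 90% formic acid in a hood, freeze at −80°C for an hour and lyophilize for 24 hours in acid-compatible equipment. Load without boiling. This works for Salmonella in mice but is untested in your system, so check that signal shifts into bands near 15 and 30 kDa.

The next possibility is too little CsgA per lane. Small bacterial patches can stain brightly yet be diluted below detection by homogenization. Dilute your plate-grown cells tenfold serially into control homogenate and compare the detection limit with your birds' E. coli load by plating or qPCR. If the band disappears near or above that load, enrich from mucosal scrapings or cecal contents, wherever the staining lies. Start with five to ten times more material, and avoid rinsing it.

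Finally, the staining may represent another E. coli antigen, which uncolonized birds would also lack. Stain wild-type and csgA mutant cells fixed like your sections. If the mutant stains, preadsorb the antibody against it and repeat the sections. Tissue from mutant-colonized birds is the strongest control.

Should repeated acid treatment and enrichment still give no band, try hexafluoroisopropanol in a hood. Failing that, staining validated against the mutant, supported by csgA transcripts or targeted mass spectrometry, is reasonable evidence.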